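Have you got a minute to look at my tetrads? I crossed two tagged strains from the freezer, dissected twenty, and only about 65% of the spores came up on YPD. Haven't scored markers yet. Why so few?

The usual causes are dissection damage, mismatched backgrounds or a parent with a chromosome problem. A healthy cross within one background should give 90% or better. Two individually harmless tags can also fail together, mainly when the proteins share a complex.

Give the plates another two days at 30°C for slow growers, then replica plate for both markers. Count survivors per tetrad and infer the dead spores' genotypes where you can, assuming 2:2 segregation. The pattern should separate the main causes:

- If deaths ignore genotype, suspect handling or mismatched backgrounds. Check the strain records, then use freshly sporulated cells, halve the Zymolyase time and dissect gently onto fresh YPD.
- If survivors vary widely in size and markers depart from 2:2, a parent may be aneuploid or diploid. Restreak from the freezer and cross several fresh single colonies.
- If you get mostly four, two or zero survivors, suspect chromosome missegregation, especially if either protein acts in meiosis. A translocation in one parent can look similar. Try an independent transformant, then retag if that fails too.
- If doubles are missing and most tetrads have three survivors, the tags are probably synthetically lethal, which alone gives 75% viability for unlinked loci. Move one to the other terminus, lengthen the linker or use a smaller tag.

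Look at the empty positions under the dissection microscope before replica plating. A lone spore never germinated or was damaged, whereas a microcolony germinated and then failed, which favours a genetic cause.

If it's still unclear, cross each parent to an untagged strain of the same background and dissect twenty tetrads each, alongside a wild type cross. One poor cross identifies the parent, while a poor control points to technique or media.

And if you only need the double and find healthy ones at about the expected frequency, you can carry on. Take two or three from complete tetrads with 2:2 segregation, confirm both tags by PCR and freeze them. If both proteins belong to one biosynthetic enzyme assembly, also spot the doubles beside their parents on medium lacking the pathway's product, since YPD can hide an auxotrophy.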